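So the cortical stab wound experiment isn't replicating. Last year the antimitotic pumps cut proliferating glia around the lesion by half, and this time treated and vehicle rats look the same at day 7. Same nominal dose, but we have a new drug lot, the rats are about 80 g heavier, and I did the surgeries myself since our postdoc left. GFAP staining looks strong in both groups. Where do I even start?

Start with drug delivery, since a weak lot or faulty pump setup is the likeliest reason for losing the whole effect. Check the new lot's salt form and your dilution, then put leftover pump solution on dividing cultured cells beside fresh drug and read EdU uptake. Measure residual pump volumes and look for disconnected tubing.

Next comes placement. With a new surgeon and larger skulls, the cannula may sit farther from the wound, and a millimeter or two matters. Compare tracks and lesion sizes with last year's slides. The extra 80 g matters little for brain infusion, but if the pumps were subcutaneous, you underdosed and should scale by weight.

Strong GFAP doesn't indicate failure, because astrocytes upregulate it without dividing. Count Ki67 or BrdU with Iba1, Olig2 and GFAP, staining old tissue alongside new.

Those counts are your quickest test. Suppression only near the tip points to placement, while none even there points to drug or pump. If vehicle counts have also fallen, suspect a smaller wound or the staining.

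Before another cohort, confirm placement with dye and pilot three or four weight-matched rats per group. Prime pumps overnight in saline at 37 °C, and collect at day 3 or 4, near peak proliferation. If that fails, replace the lot and infuse directly at the wound.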